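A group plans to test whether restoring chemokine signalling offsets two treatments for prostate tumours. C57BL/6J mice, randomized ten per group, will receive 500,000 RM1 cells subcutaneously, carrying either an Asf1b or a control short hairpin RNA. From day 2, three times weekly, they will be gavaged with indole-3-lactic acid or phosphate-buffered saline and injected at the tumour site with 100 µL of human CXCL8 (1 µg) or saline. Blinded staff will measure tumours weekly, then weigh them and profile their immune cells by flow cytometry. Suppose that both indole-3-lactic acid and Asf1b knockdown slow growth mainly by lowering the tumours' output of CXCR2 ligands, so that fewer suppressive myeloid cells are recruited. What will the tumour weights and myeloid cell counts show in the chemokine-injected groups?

Let's draw the chain: treatment lowers CXCR2 ligands, fewer suppressive myeloid cells arrive, and the tumour grows more slowly. Injected chemokine enters downstream of both treatments, so it should bypass them, provided it works in a mouse.

That deserves a look, because mice have no CXCL8 and the human protein is less potent on their receptors. But 1 µg in 100 µL is 10 µg/mL, or roughly 1.2 µM, while chemokines typically act at nanomolar concentrations. Even allowing for tenfold weaker activity and substantial dilution, we should have enough locally, and human CXCL8 does recruit mouse neutrophils. The species difference limits what we can say about which native ligand matters, but is unlikely to prevent rescue.

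Next we have timing. Three injections a week give pulses, whereas a tumour secretes continuously. Free chemokine clears within hours, but some binds the matrix, and the recruited cells outlast the pulse. Those cells also enter a tumour that can still make them suppressive. We might therefore get incomplete rescue, and we should harvest all groups at the same interval after the last injection. Needle injury is matched by the saline injections.

So we expect CXCL8 to raise both tumour weights and suppressive myeloid counts in the indole-3-lactic acid, knockdown and combined groups, compared with their saline-injected counterparts. Both should move towards untreated control levels, probably without fully reaching them. The clearest cellular change should be in CD11b-positive, Ly6G-positive granulocytic cells, counted per gram so that tumour size doesn't create the difference. Control-hairpin tumours in mice gavaged with buffer may also increase somewhat, but less, since they already make plenty of ligand. That narrowing of the gap between treated and control tumours is what would support the proposed mechanism.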